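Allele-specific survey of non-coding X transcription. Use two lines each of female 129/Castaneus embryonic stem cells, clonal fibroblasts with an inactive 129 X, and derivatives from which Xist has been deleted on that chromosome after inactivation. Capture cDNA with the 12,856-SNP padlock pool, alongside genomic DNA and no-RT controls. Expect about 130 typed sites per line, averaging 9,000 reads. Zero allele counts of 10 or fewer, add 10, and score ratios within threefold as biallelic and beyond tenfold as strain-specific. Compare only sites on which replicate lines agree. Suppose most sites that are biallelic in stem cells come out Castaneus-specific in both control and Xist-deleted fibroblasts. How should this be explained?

The padlocks report which allele is present in cDNA, so I first ask what else could remove the 129 signal. Fibroblasts that had lost the inactive X would look exactly like this, as would probes strongly favouring Castaneus. But the genomic DNA captures expose both problems, and biallelic stem cell calls show that the probes can see 129. Loss would have to affect most cells in each replicate line, so I consider it unlikely and readily checked. Contaminating DNA would push calls towards biallelic.

Could sparse templates mimic monoallelic expression? Deep reads can come from few molecules, but dropout should favour either allele, and would not repeatedly select Castaneus across lines. At around 9,000 reads, the count adjustment is negligible.

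Some intronic sites may report host pre-mRNA, which limits how many independent non-coding RNAs I could claim without changing their allelic status.

Provided the genomic captures show both alleles, I would conclude that most of this transcription is subject to X inactivation. Both X chromosomes are active in stem cells, whereas fibroblasts express the active Castaneus copy. Silencing persists after Xist deletion because, once established, it is maintained by DNA methylation and other repressive features. Xist is thus largely dispensable for maintenance here, although slight reactivation could remain hidden within the tenfold cutoff.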